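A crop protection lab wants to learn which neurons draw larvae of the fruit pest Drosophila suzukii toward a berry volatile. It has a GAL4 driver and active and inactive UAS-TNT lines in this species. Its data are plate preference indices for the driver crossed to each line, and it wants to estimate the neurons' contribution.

Let B be preference in the inactive driver cross. The active cross gives B − L − N, where N reflects silencing and L is any loss caused by the active strain itself. Their difference, L + N, confounds the two. Neither backcrossing nor a dose saturating wild-type attraction guarantees that L vanishes.

Without a driver, inactive minus active estimates L alone. Therefore choose a dose where driverless active larvae respond normally, subtract any remaining L, and require silenced larvae to fall below both them and the inactive driver cross. Evidence for L is thin, so measure it in this species.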